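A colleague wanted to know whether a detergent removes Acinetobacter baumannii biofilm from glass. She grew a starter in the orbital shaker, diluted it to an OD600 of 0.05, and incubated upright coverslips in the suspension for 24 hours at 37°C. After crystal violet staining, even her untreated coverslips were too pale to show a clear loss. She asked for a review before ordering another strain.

She should first grow her starter without shaking. Static starters give much more biofilm on glass at 24 hours, and diluting to a fixed OD does not erase that history. She should leave a fresh colony in low-salt LB, unshaken, for about 24 hours at 37°C, mix only at harvest, and promptly dilute to 0.05 for the assay. The size of the gain is uncertain, so she should run at least three independent starters each way, matched for age and inoculum OD, and divide the blank-corrected static signal by the shaken one.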